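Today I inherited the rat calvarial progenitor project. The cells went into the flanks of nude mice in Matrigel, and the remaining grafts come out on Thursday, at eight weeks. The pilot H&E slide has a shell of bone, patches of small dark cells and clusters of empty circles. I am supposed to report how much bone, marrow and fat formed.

Those circles could be leftover gel, so counting them might create fat from nothing. I must freeze part of each graft on Thursday for Oil Red O, before paraffin processing strips the lipid. I will also stain for perilipin, running identically handled fat alongside. Only rimmed vacuoles supported by lipid staining count as adipocytes. If both tests are negative and the controls work, I will record probable residual matrix. The dark patches could be inflammation, so I need megakaryocytes, mixed blood precursors and sinusoids, as in host femur, before writing "marrow-like."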